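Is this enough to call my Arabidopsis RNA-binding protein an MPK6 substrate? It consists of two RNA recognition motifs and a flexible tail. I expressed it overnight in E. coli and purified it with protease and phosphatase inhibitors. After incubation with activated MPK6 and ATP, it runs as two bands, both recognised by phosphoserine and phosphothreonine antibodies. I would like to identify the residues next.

Not yet. Antibodies and mass spectrometry see phosphate regardless of when it was attached, and E. coli kinases can phosphorylate a plant protein that has no kinase domain. That can mimic a positive result or conceal a real gain. Above all, you need a measured baseline from the same preparation.

1. Blot the untreated stock and analyse it by mass spectrometry, allowing phosphate on serine, threonine and tyrosine. Phosphopeptides, or signal lost after phosphatase treatment, indicate real modification.

2. Examine your two bands individually. The faster one may be phosphorylated too.

3. Run every comparison with a single batch. Your inhibitors may have preserved bacterial phosphate, and leaving them out can change the balance of bands.

4. If you try dephosphorylation, blot again afterwards. Lambda phosphatase may clear one band and merely weaken another, even with extra enzyme, while calf intestinal or shrimp alkaline phosphatase may do nothing visible. Surviving signal is therefore no proof of an antibody artefact. Remove or inhibit the phosphatase before MPK6 goes in.

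5. Preferably, assay with gamma-labelled radioactive ATP, so that old phosphate is invisible. Include reactions lacking substrate, lacking kinase and containing inactive MPK6.

6. If you stay with antibodies, use unsaturated exposures and calculate: increase = (phospho-signal / substrate amount) in the complete reaction − (phospho-signal / substrate amount) without kinase. Believe the increase only if it repeats and depends on both ATP and active MPK6.

7. Map reacted and untreated protein side by side. Attribute only sites that emerge or increase to MPK6, then confirm that mutating them lowers new incorporation. Uncovered regions remain unknown, and bacterial sites need not be used in Arabidopsis, even if software predicts them.

The evidence behind this advice is narrow and does not establish how often this happens, what fraction of molecules is affected or which bacterial kinase acts. If your untreated stock gives no signal, the usual controls are enough.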